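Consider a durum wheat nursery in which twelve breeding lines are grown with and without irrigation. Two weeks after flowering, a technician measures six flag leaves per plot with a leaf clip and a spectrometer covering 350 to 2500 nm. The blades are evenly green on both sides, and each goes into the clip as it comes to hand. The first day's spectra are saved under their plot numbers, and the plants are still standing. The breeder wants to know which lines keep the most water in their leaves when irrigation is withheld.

Spectra collected this way are a mixture of two kinds, because the clip views whichever face is turned toward it. The lower face of a durum flag leaf reflects more at about 750–1170 nm, possibly owing to its flatter, thinner epidermis, and less at about 1500–1740 nm. With R denoting reflectance, both shifts raise the index (R860 − R1600)/(R860 + R1600), so the lower face appears wetter.

The strong water bands near 1400 and 1900 nm suggest the opposite, since there the upper face, with its water-filled bulliform cells, is darker. Water absorbs only moderately at 1600 nm, and the contrast there probably comes from structure or dry matter. Face can affect an index more than irrigation does, so averaging unlabelled scans may misrank the lines. Measure again as follows.

1. Scan both faces of each leaf in both regimes, and label them separately.
2. Plot mean lower-minus-upper reflectance against wavelength, and predict each index's bias from its bands.
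3. For each index, fit face, irrigation and their interaction, including line and random effects for plot and leaf. Estimate the bias within each regime, because the near-infrared gap may fade under drought.
4. Prefer measures that respond to irrigation but not to face. Start with equivalent water thickness, obtained by fitting the PROSPECT leaf model to each spectrum, which should show no detectable face bias. Indices using 1600 nm are useful on one fixed face, whereas 970 nm indices discriminate poorly on single leaves.
5. Choose the upper face to match canopy indices, and consider the lower for predicting yield.
6. Weigh a subset fresh and dry, and check the estimates against (fresh mass − dry mass)/area. Each leaf has one water content, so any consistent gap between faces is bias.

The evidence for these patterns is narrow and lacks confirmation by weighing, so verify the directions in your own material.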